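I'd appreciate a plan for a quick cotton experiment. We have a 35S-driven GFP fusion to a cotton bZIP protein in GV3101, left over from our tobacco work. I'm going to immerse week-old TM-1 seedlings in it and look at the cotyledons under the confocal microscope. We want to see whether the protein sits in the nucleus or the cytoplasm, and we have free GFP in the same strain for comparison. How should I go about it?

The usual approach is to reuse the tobacco strain, and its flaw in cotton is low signal. In a quantitative promoter assay, GV3101 can lose about 90% of the GUS activity that LBA4404 would give, and you would have to weigh signal against wound-marker induction when choosing a replacement. You only need to see where a protein sits, however, and GV3101 is adequate for GFP localization. Use the cultures you have.

These amounts come from the EHA105 immersion routine, and you can follow the same outline.

1. Make half-strength MS at pH 5.8, add 3% sucrose and 165 µM acetosyringone, and degas the solution.
2. Surface-sterilize the seven-day-old seedlings and leave them in it for two hours. Prepare more than you intend to image, because not every seedling will transform.
3. Draw a vacuum of 0.7 kg/cm² for two minutes. Do this before the bacteria go in, as seedlings die if they are present.
4. Resuspend the fusion and free-GFP cultures separately at OD600 0.8–1.0 in the same solution with 0.01% Tween 20.
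5. Shake one batch of seedlings in each suspension for five hours at 25 °C and 120 rpm, and then wash them twice.
6. Transfer them to solid half-strength MS containing 50 µg/mL each of kanamycin and rifampicin, with no cefotaxime. Grow them under 16-hour days at 26/20 °C.
7. On day five, mount pieces of cotyledon in water and find fluorescent epidermal cells. If a seedling is blank, move on to the next one.
8. Collect GFP and bright-field images of several cells from several seedlings in each batch.

Free GFP should appear in both the nucleus and the cytoplasm. Compare the fusion with that pattern, and report the location you see in the GV3101-inoculated cotyledons.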